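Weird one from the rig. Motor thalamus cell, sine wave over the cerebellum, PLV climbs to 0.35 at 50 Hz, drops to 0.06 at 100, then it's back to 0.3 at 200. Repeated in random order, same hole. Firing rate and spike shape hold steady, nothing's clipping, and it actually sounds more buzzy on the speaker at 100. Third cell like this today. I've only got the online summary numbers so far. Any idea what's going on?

My best bet is that the cell is still locked at 100 Hz, but fires at two phases roughly half a cycle apart. Those cancel in ordinary PLV, and the resulting 200 Hz structure could explain the extra buzz without any change in mean rate. Probably, Purkinje cells facing different ways in the folded cortex are excited on opposite half cycles, and their outputs converge. Two peaks tend to appear where the drive is most effective, so your hole may hide the tuning peak. The summary numbers can't confirm that, so save spike times, raw voltage and the stimulus monitor, then check these in order:

1. Plot the phase histogram at each frequency, using about 24 bins and several hundred spikes. Also compute PLV with every phase doubled, which aligns opposite peaks, or set the online reference to 200 Hz while stimulating at 100, if it allows that. Two opposed peaks and a significant doubled value above the ordinary PLV would settle the cancellation. Judge locking at each frequency from the larger value, against sham scored the same way, and report both tuning curves.
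2. Look for artifact entering the spike channel, since that can also buzz and would repeat across cells. Overlay waveforms from each peak, then back away until the unit disappears and stimulate again. If the buzz or detections persist, improve the referencing or subtract a moving cycle-averaged artifact template and sort again. At 100 Hz, also consider mains harmonics if your supply is 50 Hz.
3. Check the delivered current and phase reference. Scope the output across a series resistor and confirm a clean sine with one sync marker per cycle. Distortion needs fixing at the stimulator, while bad markers can be bypassed by taking phase from the recorded current.
4. If the histogram is flat and the hardware is clean, consider a real notch, such as two pathways canceling. A 5 ms delay difference would put them in opposition at 100 Hz and back in step at 200, although it explains the buzz less well.

While you still have the cell, run 70, 85, 100, 115 and 140 Hz for 30 to 60 seconds each, then repeat 100 Hz at half amplitude. If two peaks become one at lower current, the second response may have a higher threshold, but unequal opposing inputs also look like one peak when locking is weak.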